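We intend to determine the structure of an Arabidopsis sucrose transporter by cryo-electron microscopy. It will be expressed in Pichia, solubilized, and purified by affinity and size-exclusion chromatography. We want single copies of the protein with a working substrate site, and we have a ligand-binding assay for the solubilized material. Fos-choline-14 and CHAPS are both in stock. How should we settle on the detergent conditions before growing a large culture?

Start from what each measurement reports. A size-exclusion profile sorts particles by size, whether or not they work. A binding assay counts working sites, whether they sit in monomers or in clusters. A detergent can therefore pass either test while failing the other.

Human melatonin receptor MT1 from Pichia does exactly this. In Fos-choline-14 it is monomeric and does not bind ligand, while in CHAPS it binds and is mainly oligomeric. Mixing the two is the natural next move, but a mixture rich in CHAPS gives oligomers or aggregates. Adding only 0.1% CHAPS to Fos-choline-14 gives monomers that bind.

Two things follow. The quantity to maximize is the number of binding sites in the monomer fraction, and a small addition of CHAPS deserves the first try. A plant transporter need not respond as a human receptor does, so that condition should be bracketed with none and with plenty.

1. Divide one membrane batch into three small, equal portions at 2 mg/mL membrane protein.
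2. Extract each with 0.25% Fos-choline-14, adding 0, 0.1% or 1% CHAPS.
3. Run affinity and size-exclusion chromatography in 0.1% Fos-choline-14 with 0, 0.1% or 0.5% CHAPS, respectively.
4. Include cholesteryl hemisuccinate at about one tenth of the detergent weight in all extraction and purification buffers.
5. Record the profiles, collect the monomer fractions and measure their binding. Multiply sites per milliliter by fraction volume to obtain the amount of active monomer.
6. Check particle size when you inspect the samples by electron microscopy. MT1 oligomers or aggregates look fairly uniform, so an even field of particles does not establish that you have monomers.

Because the portions began equal, their yields can be compared directly. If none contains active monomer, screen other detergents. Otherwise, grow the large culture and prepare grids using the condition that yields the most.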